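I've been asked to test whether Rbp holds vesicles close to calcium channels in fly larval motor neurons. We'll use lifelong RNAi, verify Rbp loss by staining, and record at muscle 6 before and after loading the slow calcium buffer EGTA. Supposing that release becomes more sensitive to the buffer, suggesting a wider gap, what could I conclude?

The argument assigns a job to one component from what happens in its prolonged absence. But parts that work together often fail together, and the intended casualty gets all the blame. I remember an influenza polymerase mutation that abolishes RNA cap binding and speeds the enzyme's movement. It also breaks contact with a host protein, which probably contributes to the speed.

My overlooked contact could be Unc-13A, which helps prepare vesicles for release near channels. Losing it might produce the same buffer sensitivity, and I would wrongly call that proof of tethering by Rbp.

In these neurons, Rbp RNAi does deplete Unc-13A almost as thoroughly as direct knockdown, halving its mRNA and lowering cac and Rim too. Coordinated regulation is only a possible explanation. I'll measure those transcripts in sorted neurons and sum Unc-13A staining within each Brp-marked active zone. If it falls, I can claim only a combined effect until I restore it or find an Rbp perturbation that spares it.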